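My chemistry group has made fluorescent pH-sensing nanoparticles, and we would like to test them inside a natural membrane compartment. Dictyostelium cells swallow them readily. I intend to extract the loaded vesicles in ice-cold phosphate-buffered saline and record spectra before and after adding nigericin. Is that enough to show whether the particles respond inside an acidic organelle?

Saline could make a good sensor look unresponsive, because these vesicles may stick together and lose their acid once monovalent ions exceed about 25 mM. ATP is an unreliable remedy afterwards. From lysis onward, use cold 210 mM sucrose with 20 mM HEPES, brought to pH 7.3 with Tris. Add only 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, and take spectra without delay. The evidence across labs is inconsistent, so verify acidity in a parallel FITC-dextran preparation before judging your particles.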